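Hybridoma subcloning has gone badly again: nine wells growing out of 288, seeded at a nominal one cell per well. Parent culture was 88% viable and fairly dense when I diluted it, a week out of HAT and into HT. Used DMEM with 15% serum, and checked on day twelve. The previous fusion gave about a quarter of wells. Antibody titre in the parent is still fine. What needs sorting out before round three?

My best bet is that the single cells lack support, since you don't mention feeders or a cloning supplement. One cell per well should give growth in up to 63% of wells, and you got 3%. Add a commercial hybridoma cloning supplement at its recommended dose, or plate mouse peritoneal feeders the day before at about 5,000 to 10,000 per well. Filtered medium from a healthy culture, at 25 to 50%, is a cheaper but less dependable option.

Next is the parent, because dense cultures clone poorly. Freeze backup vials now, then split it and clone at 200,000 to 500,000 cells per mL, ideally 95% viable. Keep HT in the cloning medium, as aminopterin effects can linger. If the serum lot has changed since the last fusion, compare it with the old one. Also count live cells only, dilute in tenfold steps, and plate promptly.

For round three, run plates with and without supplement, each split between one and five cells per well. Rescue by supplement points to support, while poor growth throughout points to the cells or serum. Check a few wells that evening to confirm cells were actually delivered.

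Meanwhile, screen those nine wells, as you may already have your clone. If cloning still fails, expand a positive well seeded at five to ten cells and reclone from that.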